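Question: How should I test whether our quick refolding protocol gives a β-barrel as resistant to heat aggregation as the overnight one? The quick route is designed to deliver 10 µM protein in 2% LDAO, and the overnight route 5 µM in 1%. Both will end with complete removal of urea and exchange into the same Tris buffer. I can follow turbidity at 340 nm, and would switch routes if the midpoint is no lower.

Best answer: Leftover denaturant is the usual suspect when refolding routes are compared, but both of yours remove it.

I would look instead at the fact that one product is a double-strength version of the other. A ratio describes a mixture adequately only when the outcome is indifferent to overall strength. If each component has its own concentration dependence, one can outrun the other as they rise together.

More protein favours aggregation, while more LDAO protects, possibly because additional micelles separate partly unfolded chains. Which prevails has to be measured. For the one barrel on which this advice rests, protection prevails, even with micelles far outnumbering protein. Your quick product would therefore probably start with an advantage, which could hide a real defect and persuade you to adopt the worse protocol.

Sharing a detergent-to-protein ratio is not enough to make these midpoints comparable. First map the behaviour of overnight material in two ways: vary protein about fivefold at 1% LDAO, and vary both components about eightfold at your ratio of 8,600:1. Expect opposite slopes, with the midpoint falling in the first series and rising in the second. Choose a low protein concentration where folding is good, the transition finishes and the trends are linear. That will probably be 5 µM in 1%, which you can reach by mixing the quick product with an equal volume of detergent-free buffer. Then scan independent refoldings from both routes at that composition and 1°C/min.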